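A tone slides steeply downward, and the listener says "up". Why? It began high, and people judge a glide partly by its overall height. To test sensitivity to the slide itself, you have them pick the odd one out among rising and falling tones spanning identical pitches.

Now think of a finch hearing song. An activity gene switches on in its brain, but the bird is also hopping, and hopping induces that gene too. So you compare motionless birds. Both experimenters have to hold steady a second influence on their readout.

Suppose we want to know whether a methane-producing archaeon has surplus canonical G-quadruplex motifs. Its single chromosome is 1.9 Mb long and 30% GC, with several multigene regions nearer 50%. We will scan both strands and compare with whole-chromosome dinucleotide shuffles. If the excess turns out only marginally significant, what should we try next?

Before asking for more shuffles, ask what else differs between sample and control, because anything that raises the readout will be counted as your effect. Our pitch height, our hopping, is regional guanine richness. The chromosome has it and the shuffles don't. Chance motifs climb steeply with guanine, so even that marginal excess may be too generous.

In low-GC bacteria, motifs often lie in kilobase-scale G-rich patches, and most enrichment calls fail once the null retains them. For an archaeon, that is a suspicion to test. Leave out the motifs and count runs of three or more guanines in 200-bp bins out to 1 kb. Flanks above the genome average tell you the global null is inadequate. Then make about 1,000 dinucleotide shuffles confined to 1-kb windows, and claim enrichment only if the chromosome beats those.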